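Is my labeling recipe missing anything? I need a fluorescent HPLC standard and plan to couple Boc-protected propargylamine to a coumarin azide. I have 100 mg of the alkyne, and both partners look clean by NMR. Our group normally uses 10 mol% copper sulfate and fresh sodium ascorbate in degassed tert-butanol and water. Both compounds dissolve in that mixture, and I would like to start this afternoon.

Go ahead as written. A ligand such as 2,2′-bipyridine belongs in the first attempt when the substrate binds metals. Peptides like caspofungin can give no product even after Boc protection, probably because their clustered hydroxyls and amides capture copper, although reports conflict and each case needs checking.

Your alkyne is a small molecule with a single carbamate, so it has no such cluster. Stir it with the azide, copper and ascorbate at room temperature. After two hours, check by LC-MS for the sum of the two masses, and purify once conversion is complete.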